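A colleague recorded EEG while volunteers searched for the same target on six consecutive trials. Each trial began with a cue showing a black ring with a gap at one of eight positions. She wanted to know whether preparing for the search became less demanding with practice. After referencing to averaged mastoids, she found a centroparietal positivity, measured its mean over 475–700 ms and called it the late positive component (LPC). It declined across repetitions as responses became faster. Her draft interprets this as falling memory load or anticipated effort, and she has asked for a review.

The analysis is appropriate, and she can keep her interpretation.

The LPC label becomes a problem when the cues are photographs of objects. Those can evoke a frontocentral negative slow wave in the same interval. Because that wave shrinks with repetition, voltage rises, and anyone scoring it as an LPC would wrongly infer growing effort.

Her cues were gapped rings, which are simple shapes of the kind that conventional LPC scoring suits. The deflection she measured is positive and centroparietal, and it declines while performance improves. Nothing here calls for a different component name or measurement site.

She should finish in the ordinary way. Each participant contributes one mean amplitude per repetition, measured against the 200 ms before the cue. Those values go into a repeated-measures ANOVA with Greenhouse–Geisser correction, with the first and second presentations kept as separate levels. She can then show the waveforms and scalp map beside the response times, and describe a reliable decline as consistent with reduced memory load or anticipated effort.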